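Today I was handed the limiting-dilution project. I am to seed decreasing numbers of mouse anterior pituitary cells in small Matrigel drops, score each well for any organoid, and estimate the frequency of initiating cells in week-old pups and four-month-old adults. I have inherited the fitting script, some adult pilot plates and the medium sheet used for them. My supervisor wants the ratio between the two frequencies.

An empty well only tells me that nothing grew in that medium. This sheet was tuned for adults, and its full set of factors suppresses neonatal outgrowth. My fit would mistake suppressed cells for absent ones and pull the ratio toward one.

So each suspension needs two dilution series. One gets the full recipe. The other gets the same supplemented base with only RSPO1, EGF, SB202190 and cholera toxin, at the sheet's doses. I will use at least three independent preparations per age and score them on the same culture day. The pup series must extend much lower, or every well could be positive.

My headline ratio will come from the pared-down medium. I will also test whether the medium effect depends on age, keeping preparations paired. I need to see the pup frequency rise without the adult frequency sinking, especially as the evidence is slim and comes from ordinary domes.

Finally, I will divide each frequency by its starting SOX2-positive fraction and stain organoids to confirm that SOX2 is present and hormones are absent.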